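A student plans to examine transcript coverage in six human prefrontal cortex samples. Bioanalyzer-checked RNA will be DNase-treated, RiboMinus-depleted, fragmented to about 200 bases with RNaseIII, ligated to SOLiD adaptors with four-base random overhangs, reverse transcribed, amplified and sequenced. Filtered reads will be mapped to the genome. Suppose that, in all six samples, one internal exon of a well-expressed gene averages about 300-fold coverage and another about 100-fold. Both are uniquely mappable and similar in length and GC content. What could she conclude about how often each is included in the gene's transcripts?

Coverage counts the fragments that were cut to a usable size, ligated and amplified, so it reflects recovery as well as abundance. RNase III prefers double-stranded structure, and local folding can leave one exon well represented while another is cut too little or too much. Adaptor ligation adds its own preferences, even with random overhangs.

Could that produce a threefold difference? It readily could, because a typical internal exon is shorter than one of her fragments, so a few favoured cuts can set its whole average. Matching length, GC content and mappability doesn't match folding. Nor does agreement among six samples help, since the same sequence brings the same bias each time. If both exons were present in every transcript, she could still see 300 and 100 in all six.

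She therefore can't conclude that their inclusion differs, or that the second is included a third as often. I'd have her look for junction reads that skip the lower exon, using a splice-aware alignment. Substantial skipping should produce them, whereas sharp pile-ups of read starts with only inclusion junctions would favour library bias. RT-PCR from the flanking exons, corrected for product length, would then estimate inclusion independently of RNase III.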